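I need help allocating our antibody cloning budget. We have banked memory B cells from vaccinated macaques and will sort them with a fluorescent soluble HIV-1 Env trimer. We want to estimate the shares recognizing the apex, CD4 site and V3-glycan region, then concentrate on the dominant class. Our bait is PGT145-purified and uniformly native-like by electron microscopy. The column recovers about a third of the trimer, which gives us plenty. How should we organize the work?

Qualify the bait before thawing any cells, because your class frequencies will depend on what it displays. The third that PGT145 retains may differ in glycosylation across the entire molecule. Such material can look perfectly folded yet bind more apex antibody and less CD4-site and V3-glycan antibody, steering your budget toward the wrong class.

First, review the evidence for selection. Your recovery is already a warning, and low PGT145 occupancy or shallow or plateauing neutralization curves on file would add to it. Full neutralization would not clear the bait.

Second, make the decisive comparison. Purify portions of a single harvest on PGT145, PGT151 and the less selective 2G12, finishing each with the same size-exclusion run.

Third, load matched amounts on a surface plasmon resonance chip and test all major epitope clusters, from apex to gp41 base. Do not adjust signals to VRC01 or another supposedly unaffected antibody.

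Fourth, assess how much binds separately from how fast it leaves, since equally slow dissociation can accompany unequal occupancy. From Fab titrations, obtain stoichiometry as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass).

Fifth, check the differences against glycan mass spectrometry at individual sites, because whole-protein averages can mislead. Agreement supports a glycan explanation without proving it.

Finally, choose bait that presents all three target regions well, considering 2G12 material or a mixture. Then sort, map specificities and allocate the budget, reporting the shares as specific to that bait.

The directions above are known from just one genotype, and their effect on cell recovery is uncertain. Staining a spare cell aliquot in parallel with each preparation will help you judge it.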